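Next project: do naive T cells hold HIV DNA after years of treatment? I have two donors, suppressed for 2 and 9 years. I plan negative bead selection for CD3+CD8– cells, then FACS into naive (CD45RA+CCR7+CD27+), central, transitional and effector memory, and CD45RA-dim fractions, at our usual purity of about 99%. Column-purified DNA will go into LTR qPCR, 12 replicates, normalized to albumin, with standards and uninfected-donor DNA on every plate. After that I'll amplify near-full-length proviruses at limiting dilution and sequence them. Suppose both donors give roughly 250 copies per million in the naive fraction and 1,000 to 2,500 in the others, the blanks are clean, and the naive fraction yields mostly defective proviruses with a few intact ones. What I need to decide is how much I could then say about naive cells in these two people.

LTR qPCR normalized to albumin counts HIV DNA in whatever cells reach the tube, whether the proviruses are intact or defective. Since the memory fractions carry more, the thing to work out is whether stray memory cells could supply the naive signal.

At 99% purity, even if every contaminant came from the richest fraction, they would contribute 1% of 2,500, or about 25 copies per million. That is a tenth of the 250 observed. Explaining it all would take 10 to 25% memory contamination, far beyond our usual sort. Carryover therefore doesn't change the answer, and the clean blanks argue against reagent contamination.

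So I could say that phenotypically naive CD4 T cells (CD45RA+CCR7+CD27+) hold HIV DNA in both people, after 2 and 9 years of suppression, at roughly 250 copies per million cells. That is about four- to tenfold below their other fractions. The sequencing would add that this DNA is mostly defective, with a few genetically intact proviruses recovered from the naive fraction, making it a candidate part of the reservoir. I would report those as intact by sequence and give the actual counts, since a handful cannot support a precise frequency.

The claim would be persistence in these two donors at the times sampled. Their similar levels would not give a decay rate, because each is a single measurement from a different person.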